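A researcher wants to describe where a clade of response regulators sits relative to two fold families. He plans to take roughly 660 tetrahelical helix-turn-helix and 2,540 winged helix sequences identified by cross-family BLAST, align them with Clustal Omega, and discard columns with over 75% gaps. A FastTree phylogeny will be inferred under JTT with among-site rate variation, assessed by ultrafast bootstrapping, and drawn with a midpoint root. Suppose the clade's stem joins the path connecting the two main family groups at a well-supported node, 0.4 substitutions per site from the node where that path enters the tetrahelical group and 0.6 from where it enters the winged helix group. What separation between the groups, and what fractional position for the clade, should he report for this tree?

The quantities you want are sums of branch lengths, which measure inferred substitutions per retained alignment column. The clade's attachment node divides the path between the groups into segments of 0.4 and 0.6. Its own stem leads off that path, so the stem length enters neither the separation nor the fraction.

Midpoint rooting might seem a concern, because a long branch can move the root and change which group the clade appears to be sister to. However, JTT is time-reversible and the inferred tree is unrooted. Placing a root merely splits one branch into two pieces with the same total length, so it has no effect on either number.

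It is also worth asking what produces those lengths. The tree responds to sequence differences, including those in the shared receiver domain if you align whole chains, and does not measure fold. A clade with an entirely conventional DNA-binding domain could attach along this path simply because its sequences fall outside both main groups. The BLAST selection and uncertain alignment between the folds can influence the lengths too. These points would matter if you claimed a structural intermediate or a universal distance between the families, but they do not alter a description of this tree, in which the attachment is well supported.

Report a separation of 1.0 substitutions per site between the two groups' entry nodes, with the clade attaching 0.4/1.0, or 40%, of the way from the tetrahelical group to the winged helix group. Its attachment is therefore somewhat nearer the tetrahelical group, and both figures hold wherever the tree is rooted.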